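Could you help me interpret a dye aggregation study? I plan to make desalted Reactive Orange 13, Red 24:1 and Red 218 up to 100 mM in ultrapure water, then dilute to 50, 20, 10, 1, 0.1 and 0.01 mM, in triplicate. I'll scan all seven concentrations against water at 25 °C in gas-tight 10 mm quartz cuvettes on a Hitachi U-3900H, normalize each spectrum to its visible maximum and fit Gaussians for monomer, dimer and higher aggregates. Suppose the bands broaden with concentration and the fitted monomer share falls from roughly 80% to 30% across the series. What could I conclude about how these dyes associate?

The first consideration is how much light these solutions transmit. Reactive azo dyes typically have peak molar absorptivities of roughly 20,000 to 40,000 per molar per centimetre. Taking 30,000, a 10 mm cell gives an absorbance of about 0.3 at 0.01 mM, 3 at 0.1 mM, 30 at 1 mM and 3,000 at 100 mM. Even a double-monochromator instrument becomes unreliable at around 4 to 5. Aggregation can weaken a band, but nowhere near enough to close that gap.

From 1 mM upwards, the peaks will therefore be clipped at the instrument's limit. As concentration rises, more of each band's wings will reach that limit, producing an ever wider plateau. Normalizing conceals the absolute absorbance, and the Gaussian fit will assign the extra width to dimers and higher aggregates. Even a dye that stayed entirely monomeric would show a falling monomer share.

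The fall from 80% to 30% would thus support no conclusion about association, although these dyes may well aggregate. Only the 0.01 mM and perhaps the 0.1 mM spectra would be usable. The series needs shorter paths: roughly 1 mm at 0.1 mM, 0.1 mm at 1 mM, 10 µm at 10 to 20 mM and a calibrated 3 to 5 µm at 50 to 100 mM, keeping raw absorbance below about 2. Diluting before reading would reverse the association of interest. Once the spectra are converted to molar absorptivity, a growing blue-shifted band would support face-to-face stacking, and an isosbestic point would suggest two dominant species.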